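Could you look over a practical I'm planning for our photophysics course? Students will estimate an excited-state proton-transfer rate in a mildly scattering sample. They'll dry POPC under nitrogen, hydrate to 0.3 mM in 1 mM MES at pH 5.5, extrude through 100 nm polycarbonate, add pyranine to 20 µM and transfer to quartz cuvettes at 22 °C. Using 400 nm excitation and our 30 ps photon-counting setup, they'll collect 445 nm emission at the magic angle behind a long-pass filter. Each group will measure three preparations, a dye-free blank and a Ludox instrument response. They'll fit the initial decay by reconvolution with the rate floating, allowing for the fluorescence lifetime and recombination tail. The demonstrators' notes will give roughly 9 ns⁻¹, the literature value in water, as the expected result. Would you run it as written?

A rate of 9 ns⁻¹ means a decay time of about 110 ps, so I first ask what else acts on that timescale. The 30 ps response is short enough for reconvolution. Ordinary excited-state decay contributes roughly 0.2 ns⁻¹, and both that and geminate recombination are allowed for. With a ground-state pKa around 7.3 to 8, at least 98% of the pyranine starts protonated, and your wavelengths select that form.

Could the buffer steal the proton? At pH 5.5, roughly 0.2 mM MES is in its basic form, so even diffusion-limited capture adds only about 0.002 ns⁻¹. Reprotonation by 3 µM bulk protons is slower still. Only a tiny fraction of the dye is excited per pulse, so released protons will not exhaust the buffer.

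The vesicles would matter if much of the dye sat at their surfaces, where transfer can slow. However, 0.3 mM POPC occupies only about 0.02% of the volume, so even a hundredfold preference for the membrane would bind roughly 2%. Pyranine carries three negative charges and is very water-soluble, while POPC has no net charge. Added after extrusion, the dye should remain overwhelmingly in the outside water, and a small bound population would mostly affect the tail. The aqueous rate is therefore the appropriate expectation.

Optically, I estimate an absorbance of roughly 0.4 to 0.5 across one centimetre, which attenuates excitation without altering the kinetics. Reabsorption at 445 nm should be slight because little ground-state base is present. Scattered laser light could mimic a fast component, but the filter rejects it and the blank reveals leakage. Water's main Raman band falls near 463 nm and should be feeble beside this much dye. Rotation occurs on a similar timescale to transfer, but magic-angle detection removes its contribution.

I am confident that these risks are small compared with ordinary student fitting uncertainty, and I would expect values reasonably near 9 ns⁻¹. I would run the practical as written.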